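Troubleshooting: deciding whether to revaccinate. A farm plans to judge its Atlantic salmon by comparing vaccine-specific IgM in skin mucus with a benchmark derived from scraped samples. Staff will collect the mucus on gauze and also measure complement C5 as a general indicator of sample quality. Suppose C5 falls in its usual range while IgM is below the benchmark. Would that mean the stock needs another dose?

The usual approach is to take normal C5 as proof of a good sample and blame low IgM on the fish, but one protein cannot vouch for another. Gauze lowers specific IgM in salmon mucus with no clear loss of C5, so collection alone could produce this pattern. Medical wipes do the opposite, and cotton lowers both.

To separate the material from the fish, scrape fresh mucus from several animals, covering weak and strong responses. Spin equal portions of each through filter tubes containing gauze, wipes or no absorbent. Measure both proteins against reference curves, with related portions on one plate, and express each absorbent concentration as a percentage of its no-absorbent partner. Lower IgM in the gauze portion shows that the material is depressing the reading.

For routine monitoring, share a material between assays only if both recover well and consistently. Otherwise, start with wipes for IgM and gauze for C5, kept separate, and check gauze against wipes on opposite sides of the same fish before trusting it.

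Base the revaccination decision on scraped samples from the benchmark's body site, since tail IgM reads higher than trunk IgM.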